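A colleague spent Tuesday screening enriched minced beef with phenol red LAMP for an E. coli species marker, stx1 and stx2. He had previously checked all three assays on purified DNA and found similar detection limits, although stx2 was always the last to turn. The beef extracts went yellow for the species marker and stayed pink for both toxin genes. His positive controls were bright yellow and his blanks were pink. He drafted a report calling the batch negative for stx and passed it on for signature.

The slow stx2 reaction stands out, because it has only been assessed on clean DNA. Phenol red responds to accumulated acid. In beef extract, a slow primer set may produce DNA yet release too little acid to turn the tube yellow. Neither a strong control nor the species reaction tests that possibility.

I would hold the report and run qPCR or buffered LAMP on the saved extracts. Include stx1, since it is also unvalidated in beef. A gel of the pink reactions, opened away from the setup area, could reveal product, although an empty lane would not settle the matter. Any interim report should say "not detected by colour, unconfirmed".

Before the next batch, spike replicate portions of target-free mince at 1, 10, 100, 1,000 and 10,000 CFU, then enrich and extract normally. For each gene, compare the lowest inoculum detected by colour, by gel and by the independent assay. Slowness alone does not prove that stx2 is being missed, and this series will show whether it is. Continue confirming negatives only for targets whose colour result lags.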